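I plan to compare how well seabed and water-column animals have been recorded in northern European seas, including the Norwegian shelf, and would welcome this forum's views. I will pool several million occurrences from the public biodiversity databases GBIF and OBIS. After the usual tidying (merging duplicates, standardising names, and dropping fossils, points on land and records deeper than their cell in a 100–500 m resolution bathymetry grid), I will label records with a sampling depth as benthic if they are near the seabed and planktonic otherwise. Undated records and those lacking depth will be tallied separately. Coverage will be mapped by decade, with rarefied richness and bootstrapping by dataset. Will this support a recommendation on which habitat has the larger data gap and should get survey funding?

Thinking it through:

Merging duplicates and standardising names will both leave some errors, but a few surviving duplicates barely alter which cells have been visited, and I see no reason for leftover synonyms to reverse a large habitat difference. Missing depths could matter more, since grab and trawl records may omit them at different rates from plankton hauls. Your separate tally will at least show how much is unassigned.

The bathymetry filter is less harmless, because it assumes that a record below the gridded seabed is impossible. A cell holds one representative depth, while the real bottom lies above it in some places and below it in others. On a slope of one in ten, depth changes by 50 m across a 500 m cell, and Norwegian fjord walls are far steeper. Position and sounding errors add further scatter.

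Now consider who lives at that boundary. A correctly recorded grab sample sits exactly on the seabed, so with symmetrical errors it has about an even chance of being deeper than its cell. Even on a flat shelf, a sample at 101 m fails against a grid value of 100 m. A plankton sample at 20 m passes easily. A strict cutoff thus turns tiny depth errors into the possible loss of something like half your depth-bearing benthic records, while sparing most planktonic ones. Reported losses from such filters are mixed, however, and differ between research groups. Whole stations would vanish, leaving apparent holes in your maps.

Rarefaction cannot restore those stations, and bootstrapping resamples only the survivors, so you could get narrow intervals around a biased difference. I am confident about the direction of this bias, although its size depends on your data.

As written, the analysis risks sending money to a seabed gap created by the cleaning. Before recommending either habitat, keep records that fall below the grid within a tolerance reflecting local relief and positional uncertainty, and count them as benthic. Then check that the habitat ranking holds from a narrow tolerance through to no depth filter at all.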